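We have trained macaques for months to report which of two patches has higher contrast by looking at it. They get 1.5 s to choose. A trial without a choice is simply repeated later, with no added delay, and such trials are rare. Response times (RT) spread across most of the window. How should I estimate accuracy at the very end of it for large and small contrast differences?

The usual first move is to average the slowest tenth of trials. That blends in earlier, more accurate choices and can suggest a plateau above chance.

Your monkeys may have learned to commit on progressively thinner evidence as the window closes, which need not require any punishment. If so, both contrast conditions should descend gradually to about 50%, with the large difference dropping most. This expectation comes from human motion judgements, where labs disagree, so verify it in your animals.

Start by confirming that omissions are rare for each monkey and condition. Model individual outcomes as logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), holding b1 nonnegative and scanning a for the lowest squared error. Report the value at 1.5 s with a confidence interval.

A steep fall to near chance with few omissions points to a shrinking evidence requirement, whereas a fall alone could be drift variability. Since you are partly extrapolating, inspect the RT tail for a last-moment spike, and make sure fixed-bound simulations analysed identically do not also end at chance.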